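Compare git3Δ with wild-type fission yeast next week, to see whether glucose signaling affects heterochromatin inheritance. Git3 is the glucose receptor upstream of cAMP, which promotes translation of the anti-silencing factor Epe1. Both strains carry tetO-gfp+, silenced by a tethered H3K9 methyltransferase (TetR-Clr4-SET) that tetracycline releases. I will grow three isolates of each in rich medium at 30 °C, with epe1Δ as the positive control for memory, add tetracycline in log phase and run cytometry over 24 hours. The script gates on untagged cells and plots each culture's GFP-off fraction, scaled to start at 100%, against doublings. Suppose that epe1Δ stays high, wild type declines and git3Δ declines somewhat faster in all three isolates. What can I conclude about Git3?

Losing Git3 should lower cAMP and therefore Epe1, which would push cells toward the persistent silencing of epe1Δ. A faster decline runs the other way, so I want to see what else could produce it. Chance is a weak candidate, although not excluded: three mutant isolates all falling below three wild types would happen one time in twenty. Cell size is weaker still. Cells with low cAMP tend to be shorter, and 20% less volume would mean roughly 20% less GFP, keeping them in the off gate longer.

Growth rate could contribute. If doubling took three hours instead of two and a half, any loss running on clock time would look 20% faster per doubling, and stable GFP would accumulate to a correspondingly higher level. That could account for a small gap, but only if the cultures really grow that differently, which the doubling counts will show.

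The scaling troubles me more, because it erases how well each strain was silenced before release. Cultures starting at 95% and 60% off both become 100%, yet the second probably has weaker heterochromatin even among its off cells. Suppose wild-type cells begin at a quarter of the gate's fluorescence limit and mutant cells at three quarters. With GFP rising at the same rate, the mutant has one third as far to go and crosses first. Likewise, if methylation halves at each replication, starting with half as much brings derepression a whole doubling earlier with identical inheritance. Either could yield a somewhat faster decline in every isolate, and the epe1Δ control would not reveal it.

From this plot you could say that git3Δ cells leave the off gate sooner, but I am fairly sure you could not yet say Git3 supports inheritance, given the risk that they simply started less silenced. Compare the unscaled time-zero fractions and fluorescence distributions, and replot against hours. Only matching starts and a gap on both axes would point to maintenance.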